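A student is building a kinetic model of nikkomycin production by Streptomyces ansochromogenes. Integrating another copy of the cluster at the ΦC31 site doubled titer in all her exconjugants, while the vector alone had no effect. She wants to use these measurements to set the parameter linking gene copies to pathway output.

**1. What must she do before fitting?**

She must measure a strain whose only cluster sits at the integration site. She should delete the native cluster, including regulatory and resistance genes carried on the construct, confirm that production stops, and integrate her parent-derived construct. After verifying copy number and location, she should ferment several independent clones of every type together.

**2. Why is a reproducible doubling insufficient?**

Every exconjugant gained both a copy and a new chromosomal context. Moving a cluster can raise output as much as adding one, so her parameter could absorb a location effect. Moving it can also achieve nothing. Reports are few and conflicting, so she must test her own strain.

**3. Which difference should inform the model?**

Call the empty-vector, relocated and two-copy titers E, R and D. Then R − E measures relocation, and D − R measures also having the native copy. If R matches E and D exceeds both, a dosage term is justified. If R matches D, relocation suffices, though precursor supply might limit both. Intermediate values suggest including both terms.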